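Can a reaction be helped too much? Chemists tag ketones in natural organic matter by converting them to amines. Raising the reagent dose first improves the tagging, then reduces it to nearly the level of an underdose. Nobody knows why.

Biochemists meet a similar curve when they burst E. coli with ultrasound to obtain protein-making machinery. Activity rises with energy and then declines, perhaps as harsh treatment frees interfering nucleic acids. Both processes have an optimum that someone testing only the strongest setting would never see.

**Exercise**

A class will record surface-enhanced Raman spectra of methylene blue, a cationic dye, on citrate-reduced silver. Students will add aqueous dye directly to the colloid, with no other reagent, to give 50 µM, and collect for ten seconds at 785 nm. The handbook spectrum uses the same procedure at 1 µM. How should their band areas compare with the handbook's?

**Solution**

It is tempting to predict a much larger signal, but the increased ingredient also runs a formation step, and these can decline when driven hard. The dye matches the tagging reagent or ultrasound, and the enhancing silver aggregates match the product. The students may get less signal than the handbook and blame their technique. Unlike overtreated extract, which a warm incubation and another spin can partly rescue, these mixtures have no established rescue, so any retest needs fresh colloid.

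The specific precedent is berberine aggregating hydroxylamine-reduced silver. Its signal is absent at 0.1 µM, peaks sharply near 1 µM, and falls severalfold by 10–100 µM. The strength of the extinction band near 700 nm tracks that peak, whereas monolayer arithmetic and the simple presence of aggregates do not. A different dye and coating may shift or remove it. Have the class scan 0.1–100 µM in decades at equal mixture ages, record aggregate extinction against dye-only blanks, and refine around the largest Raman band area.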